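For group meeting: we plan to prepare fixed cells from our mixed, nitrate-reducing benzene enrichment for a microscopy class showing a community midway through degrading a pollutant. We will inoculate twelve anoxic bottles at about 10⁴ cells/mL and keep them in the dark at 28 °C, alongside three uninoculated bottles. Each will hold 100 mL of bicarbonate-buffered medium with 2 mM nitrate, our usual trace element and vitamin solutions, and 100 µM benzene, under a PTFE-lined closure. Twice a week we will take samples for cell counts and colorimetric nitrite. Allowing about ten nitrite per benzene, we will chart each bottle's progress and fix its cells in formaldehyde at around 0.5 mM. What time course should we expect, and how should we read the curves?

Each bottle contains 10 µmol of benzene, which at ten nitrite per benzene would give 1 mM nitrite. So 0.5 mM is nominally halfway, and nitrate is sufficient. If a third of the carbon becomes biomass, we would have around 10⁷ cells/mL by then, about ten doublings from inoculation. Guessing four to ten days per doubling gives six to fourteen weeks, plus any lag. That guess describes only growth on benzene, however. What else could this mixed community eat while the degraders get started? Our benzene amounts to just 8 mg/L, so a few milligrams per litre of other organic matter would rival it. The vitamin solution, any solvent or chelator in the stocks, and carryover are all candidates. Faster-growing members could use these first, raising counts and nitrite while benzene remains untouched. Uninoculated bottles cannot reveal that, because they have no cells.

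Later, some members may reduce nitrite further, so each benzene could leave far fewer than ten nitrite behind. We should be ready for an early rise followed by a slower one, and neither part converts reliably into benzene consumed, even after subtracting a background.

We will measure headspace benzene by GC in every bottle from the start and at each sampling, adding three inoculated bottles without benzene to show the background activity. Each culture gets fixed when about half its benzene remains relative to the uninoculated controls, whatever its nitrite reads.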